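A membrane biochemist naturally expects a protein with a greasy anchor to move into detergent. But let that protein aggregate, and some stays in the water, as though it had no anchor. The grease is probably trapped inside the clumps. Unfold the protein first, and nearly all of it crosses over.

A cytometrist, equally naturally, takes lost staining to mean lost protein. Yet as T cells die, an antibody's signal for the protease ADAM10 collapses while the protease works harder. Its binding site has probably been drawn against the membrane. Both people depend on a handle that may be out of reach.

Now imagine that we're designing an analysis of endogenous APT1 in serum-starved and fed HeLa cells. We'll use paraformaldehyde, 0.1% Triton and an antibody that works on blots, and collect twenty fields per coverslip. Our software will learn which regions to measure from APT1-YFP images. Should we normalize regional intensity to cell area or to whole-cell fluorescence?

Before dividing by anything, ask what's in the numerator. We also have just one handle, and molecules that hide it drop out of the measurement. Our handle is the epitope, and the crosslinked cell is probably our clump. Triton staining can miss endogenous APT1 altogether, so either ratio might report that starvation does nothing, when we have measured only background.

Here is what no analogy would tell you. Denaturing retrieval can reveal APT1 mainly in mitochondria, while fluorescent fusions sit at the Golgi and plasma membrane, apparently because of the tag. Our software could be learning the wrong places.

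So try replacing Triton with thirty minutes in 5% SDS in Tris-EDTA at pH 9.0, then five minutes at 95°C. Cool, wash well and block overnight. The record across labs is mixed, so compare both treatments with knockout controls. Draw your regions from TOM20 and GM130, after confirming that these markers survive, and settle normalization once you have a signal that the knockout abolishes.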